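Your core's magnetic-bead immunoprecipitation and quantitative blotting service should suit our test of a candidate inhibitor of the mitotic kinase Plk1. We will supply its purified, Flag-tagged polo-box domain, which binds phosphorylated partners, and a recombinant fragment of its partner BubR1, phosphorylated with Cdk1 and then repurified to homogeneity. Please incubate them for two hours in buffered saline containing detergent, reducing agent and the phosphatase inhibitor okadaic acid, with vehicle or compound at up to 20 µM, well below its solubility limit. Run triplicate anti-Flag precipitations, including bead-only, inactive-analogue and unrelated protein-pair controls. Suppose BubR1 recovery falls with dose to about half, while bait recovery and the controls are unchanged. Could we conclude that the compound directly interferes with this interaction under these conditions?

Binding of BubR1 to the polo-box domain depends on a phosphate placed by Cdk1, so losing that phosphate would lower recovery without any direct interference. In a lysate, a compound could cause this by inhibiting a kinase or stimulating a phosphatase. Here, phosphorylation is finished before the compound is added, the fragment has been repurified, and okadaic acid guards against traces of the likeliest phosphatases. The bait also lacks the Plk1 kinase domain. There is no credible enzymatic route, nor a third protein through which the compound could act.

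Nonspecific damage to the proteins is the next possibility. Small molecules can form colloids that sequester proteins, or can oxidize their cysteines. Detergent and concentrations well below the solubility limit make the first unlikely, while the reducing agent counters the second. General aggregation or denaturation should also disturb the unrelated protein pair, and an effect of bulk chemical properties would probably be shared by the inactive analogue. Neither control changes.

The compound might instead affect capture. If it weakened the binding of Flag to the antibody, however, bait recovery would fall along with BubR1. If it altered sticking to the beads, the bead-only signal would shift. With both constant, the decline represents less BubR1 held per unit of polo-box domain.

A reduction of only half might seem weak, but a graded twofold change in triplicate is within the reach of quantitative blotting. Partial inhibition is expected when the highest dose is near the concentration needed to compete with the partner. Washing perturbs equilibrium, so that dose is not a binding constant, but the proposed conclusion claims neither an affinity nor a particular binding site.

Yes, the result would support, with high confidence, the conclusion that the compound directly interferes with this interaction under the conditions tested. The purified components and controls deal with the plausible alternatives, and the wording goes no further than the evidence. The experiment can proceed as described.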